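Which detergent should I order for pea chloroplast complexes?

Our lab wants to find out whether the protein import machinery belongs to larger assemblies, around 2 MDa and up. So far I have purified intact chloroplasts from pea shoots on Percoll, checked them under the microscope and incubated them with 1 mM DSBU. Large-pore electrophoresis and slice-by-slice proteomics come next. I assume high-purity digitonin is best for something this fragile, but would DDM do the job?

Use SDS, at 1% final. Your DSBU step makes chloroplasts largely resistant to digitonin, while DDM mostly recovers material below your size range. It also ties neighboring subunits together, which lets linked assemblies survive SDS. Load the cleared extract without Coomassie, and swap the dye in your cathode buffer for 0.1% SDS.

This advice rests on limited Arabidopsis work, so try the detergents side by side on pea, scoring iBAQ intensity and cross-links above 2 MDa. Add an uncross-linked SDS sample to confirm that the big species need DSBU.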